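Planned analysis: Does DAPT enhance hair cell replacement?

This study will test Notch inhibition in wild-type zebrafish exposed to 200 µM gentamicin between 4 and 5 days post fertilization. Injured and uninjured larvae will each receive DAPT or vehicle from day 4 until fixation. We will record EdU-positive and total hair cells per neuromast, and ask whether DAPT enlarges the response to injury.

A rushed analysis could credit DAPT with switching on division that injury already triggers. On the evidence of bench experience, EdU started after gentamicin washout can miss the normal regenerative increase, which would make our vehicle baseline misleading.

The labeling period will therefore be set beforehand in injured and uninjured larvae without DAPT. They will receive 500 µM EdU on days 4 to 5 with fixation on day 7, or on days 5 to 6 with fixation on day 8. The main experiment will label across every period that shows an injury-related gain. If none does, we will first confirm hair cell death, regrowth and label detection. If this step cannot be run, EdU will accompany gentamicin, with a 48-hour chase, and our claims will concern precursors labeled during exposure.

We will use about ten larvae per group and fixation time, calculating regrowth as recovered totals minus the group's washout mean. We will conclude that DAPT adds division-derived replacements if the injured-minus-uninjured difference in labeled hair cells is larger with DAPT than with vehicle.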